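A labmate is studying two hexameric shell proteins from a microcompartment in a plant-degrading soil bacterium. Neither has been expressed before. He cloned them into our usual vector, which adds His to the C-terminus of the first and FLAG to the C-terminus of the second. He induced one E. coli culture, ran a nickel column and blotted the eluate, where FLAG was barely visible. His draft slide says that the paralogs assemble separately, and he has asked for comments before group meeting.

Test all four combinations of tag positions against a positive control before saying that these proteins assemble separately. A single arrangement can hide real association. With Synechocystis CcmK3 and CcmK4, two C-terminal tags give a weak signal and the CcmK4 appears to be proteolysed, whereas N-terminal His on CcmK4 with C-terminal FLAG on CcmK3 reveals association clearly. His pair might have a similar sensitivity.

He should first run the existing eluate on a stained gel. An aggregation-prone partner can drag a soluble bait out of solution, and an eluate without bait says nothing about compatibility. The new work then has five steps.

1. Express each protein alone with a short tag at either end, and inspect the soluble and insoluble fractions for yield and extra bands. Keep insoluble constructs, because co-expression may rescue them.
2. Combine bait and partner with tags at N and N, N and C, C and N, and C and C. Give each gene its own T7 promoter and terminator. Start with parallel cultures at 37°C, induced with 0.2 mM IPTG for three to four hours.
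3. Include a culture co-expressing His-tagged and FLAG-tagged copies of the bait. Its band shows how strong efficient mixing looks.
4. Purify everything identically, assess the bait by staining, and compare FLAG signals on one blot.
5. Adopt the arrangement with intact, abundant bait and the strongest partner band, and use it for any later mutants.

A real partner may still give less signal than the control, because bait homo-hexamers are captured too. If a band appears, he can confirm a shared hexamer by isolating that species in native mass spectrometry and dissociating it into monomers.

He should not assume that opposite ends will win. The evidence for that preference is qualitative, and its mechanism is unknown. For now, the slide should say that association was barely detectable with one construct.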